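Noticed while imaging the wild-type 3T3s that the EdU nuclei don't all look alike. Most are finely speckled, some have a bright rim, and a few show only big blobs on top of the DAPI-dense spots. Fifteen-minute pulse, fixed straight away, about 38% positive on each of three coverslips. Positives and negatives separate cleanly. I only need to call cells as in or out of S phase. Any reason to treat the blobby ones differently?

No, count them as S phase. You are seeing the normal progression of replication patterns, which is especially clear in mouse cells:

- Fine speckles throughout the nucleus mark early S, when euchromatin replicates.
- A bright rim, often with rings around the nucleoli, marks mid S.
- Large blobs on the DAPI-dense spots mark mid to late S, when the pericentromeric heterochromatin in the chromocentres replicates.

With a 15-minute pulse and immediate fixation, essentially every labelled cell was still in S phase when fixed. Your 38% is reasonable for growing 3T3s, and with clean separation and agreement across coverslips, I'd carry on as you are.

If you automate the scoring, segment nuclei on DAPI and check that a few blobby ones pass your EdU threshold, since their mean intensity can be low even when the foci are bright.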